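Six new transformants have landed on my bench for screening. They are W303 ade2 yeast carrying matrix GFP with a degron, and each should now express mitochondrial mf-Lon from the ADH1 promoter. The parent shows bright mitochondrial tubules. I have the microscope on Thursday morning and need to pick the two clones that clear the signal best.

Most people would dilute an overnight culture and image it four hours later. That could make me discard six good clones, because in ade2 cells degradation waits until adenine is running out and growth slows, even with ADH1 driving the protease.

On Wednesday afternoon I will put fresh colonies, including the parent, into synthetic medium with 19 mg/L adenine. They will shake at 30°C for 16–18 hours and go straight to the microscope. I will let them redden, skip any adenine supplement, and rank GFP loss against the parent.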